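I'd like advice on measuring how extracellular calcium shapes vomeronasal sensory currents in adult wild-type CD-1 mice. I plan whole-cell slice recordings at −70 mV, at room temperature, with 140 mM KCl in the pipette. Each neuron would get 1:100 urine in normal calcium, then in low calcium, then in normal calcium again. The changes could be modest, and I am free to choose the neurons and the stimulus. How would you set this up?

My bet is 10 nM estradiol disulfate (E1050) on apical neurons. In mice missing one or both InsP3R3 copies, responders give several hundred picoamperes, while your urine dilution gives about 3 pA, leaving a modest change below 1 pA. I suspect your CD-1 mice will behave similarly, so start with vehicle and five 5 s pulses, 4 min apart, to see how many cells respond and whether their currents hold up. If they are large and repeatable, use E1050 and divide each cell's low-calcium response by its own normal-calcium response.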